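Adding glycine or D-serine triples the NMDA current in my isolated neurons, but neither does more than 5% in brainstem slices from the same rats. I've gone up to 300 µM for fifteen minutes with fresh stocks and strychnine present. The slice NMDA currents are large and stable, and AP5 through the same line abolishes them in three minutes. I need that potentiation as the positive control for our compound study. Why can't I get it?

Most likely, endogenous glycine and D-serine already saturate the coagonist site in your slices, whereas perfusion washes them away from isolated neurons. The large currents and rapid AP5 block fit that.

Create some headroom with the competitive glycine site antagonist 5,7-dichlorokynurenic acid. Start near 1 µM and titrate until 20 to 30% of the current remains, then add 100 to 300 µM D-serine with the antagonist still present. D-serine is preferable because glycine transporters don't clear it. A roughly threefold recovery supports saturation and gives you your positive control.

If your compound acts through this site or raises glycine, test it under the same partial block, since saturation would mask its effect too. If recovery is poor, use less antagonist, or fall back on isolated neurons in low glycine.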